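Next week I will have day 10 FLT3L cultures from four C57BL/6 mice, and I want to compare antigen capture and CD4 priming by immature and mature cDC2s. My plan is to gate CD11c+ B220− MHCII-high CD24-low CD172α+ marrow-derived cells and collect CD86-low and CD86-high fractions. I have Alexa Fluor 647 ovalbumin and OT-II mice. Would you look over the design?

Your CD86-low tube would be enriched for precursors. These CD115+ CX3CR1+ DC-lineage cells can already occupy around half of the parent gate, and they combine heavy antigen capture with feeble priming. You would probably see a convincing contrast and wrongly credit it to cDC2 maturation. Remove them first, and judge maturity afterwards.

1. Build the panel from your five gating markers, a viability dye, CD115, CX3CR1 and CD83. Reserve the Alexa Fluor 647 detector for antigen, and prepare fluorescence-minus-one tubes.
2. Divide each mouse's culture. For capture, incubate aliquots with labelled ovalbumin for 60 minutes at 37°C and 4°C. For priming, give the remainder 100 µg/mL ovalbumin for 30 minutes.
3. Wash, then keep everything cold during staining and sorting, or the CD115 signal may fade.
4. Pass live singlets through your planned gate and plot CD115 against CX3CR1. Treat double positives as the precursor comparison group.
5. Split only the double negatives by CD83. Negative cells are your immature cDC2s, and positive cells are your mature ones.
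6. Analyse capture in all three groups, subtracting each group's own cold background.
7. Sort the three groups from the priming sample and culture several doses of each with 25,000 naive OT-II cells. Measure division after three to five days. Follow presenting-cell survival too, as precursors tend to die, which complicates interpretation of their priming.

You should expect both cDC2 groups to prime CD4 cells strongly while capturing much less than the precursors. The advantage of maturity is clearer for CD8 priming, should you test that later.

Give the three frequencies for each mouse, since the estimate of half comes from a narrow evidence base. Also avoid calling the precursors committed cDC2s, because they may not all develop that way.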